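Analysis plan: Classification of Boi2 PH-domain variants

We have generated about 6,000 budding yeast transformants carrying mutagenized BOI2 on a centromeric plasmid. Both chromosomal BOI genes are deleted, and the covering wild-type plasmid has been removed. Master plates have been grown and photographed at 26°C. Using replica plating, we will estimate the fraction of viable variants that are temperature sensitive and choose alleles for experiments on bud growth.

A quick tally of colonies that fail at 37°C could undercount conditional alleles and label defective proteins as functional. In the paralog Boi1, mutations near the predicted lipid pocket can block growth at 35°C while permitting it at 37°C, possibly because PI(4,5)P2 increases with heat. The evidence covers few alleles in one background, and Boi2 mutants can be found at 37°C, so we will use both temperatures.

1. Primary screen. Each master will be copied to 26, 35, and 37°C and scored on day two. Nothing will be discarded until all three copies are read. This step matters most, because later tests cannot restore missed candidates.

2. Candidate definition. A colony qualifies if it grows at 26°C and fails at 35°C, 37°C, or both. Failure at 35°C alone will not be treated as a plating error.

3. Confirmation. Candidates and any designed substitutions will be serially diluted and spotted next to wild type at 26, 30, 35, and 37°C. Incubator temperatures will be independently logged, and reversals will be repeated from fresh cultures.

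4. Classification. The conditional fraction will be the number of confirmed candidates divided by the number of scored colonies growing at 26°C. Each allele's restrictive temperature will be the one giving its weakest growth, and that temperature alone will serve for the budding experiments.

5. Reporting. Tables will have one column per temperature, with no interpolation. A strain that passes at 26°C and 37°C but lacks readable intermediate plates will be listed as unresolved.

6. Construct changes. Tagged, truncated, or integrated versions will undergo the full series again. We will retain the plasmid versions, since an allele may not support growth at chromosomal dosage.

7. Mechanism. Alleles showing recovery will receive either an empty vector or a plasmid overexpressing Mss4, the kinase that makes PI(4,5)P2, and will be compared at their restrictive temperature. Rescue will be interpreted as support for lipid compensation, short of proof.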